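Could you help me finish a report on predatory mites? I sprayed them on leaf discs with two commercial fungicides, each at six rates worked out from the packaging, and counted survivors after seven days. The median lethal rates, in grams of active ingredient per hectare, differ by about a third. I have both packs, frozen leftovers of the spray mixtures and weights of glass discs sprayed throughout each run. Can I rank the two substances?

Rates like yours arise by multiplying the amount of product applied by the content printed on its pack, so any error in that content passes straight into the endpoint. Products can be a quarter weaker or over a third stronger than declared. Those bounds are poorly established, but errors of that size could create your whole difference, however well you sprayed.

Start by sending three representative portions per pack for validated chromatography against certified standards. Ask for recoveries and replicate agreement.

Next, have the leftovers thawed, thoroughly mixed and analysed. Without spiked controls frozen alongside them, a low reading might reflect storage loss, so compare each with the value expected from its pack assay. Next time, sample at loading and store such controls.

Convert the disc weights to volume per area, taking 1 µL/cm² as 100 L/ha. Multiply that deposit by the measured concentration in g/L to obtain delivered g/ha, and refit both curves. Rank the substances, as formulated, only if a difference remains beyond the statistical and analytical uncertainty.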